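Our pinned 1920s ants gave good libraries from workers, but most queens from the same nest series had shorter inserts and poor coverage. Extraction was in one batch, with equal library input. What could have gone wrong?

My best bet is that the queens decayed more before drying. Their bulky, fatty bodies probably dry more slowly, so equal DNA input can contain shorter ant fragments and more microbial DNA. Larger insects do not always preserve worse, though, so check this before remaking libraries. Alternatively, their extra tissue overloaded the extraction or carried inhibitors through.

Compare the existing reads between castes. Short inserts with low mapping and abundant microbial reads suggest decay. Good mapping with high duplication suggests few molecules became library. To test for inhibition, spike a control qPCR with neat and 1:10 queen extract.

For decay, make single-stranded libraries, ideally from one or two legs, which dry faster, or use workers where either caste will do. For inhibition, repurify on silica with a protocol that retains short fragments. Try three or four queens alongside a good worker first, and fall back on capture if libraries are complex but mostly microbial.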